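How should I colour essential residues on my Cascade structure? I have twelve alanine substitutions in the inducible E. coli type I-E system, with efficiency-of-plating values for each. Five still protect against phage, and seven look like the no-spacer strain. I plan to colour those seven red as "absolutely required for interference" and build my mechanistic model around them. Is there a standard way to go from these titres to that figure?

Titres like yours come from counting plaques, and each plaque is built by many rounds of infection. Those rounds presumably overwhelm partial defence, so weakened and inactive mutants can give the same count. Your seven may include residues that merely help. Sort them by transformation, where each colony depends on plasmid establishment in one cell. The parent's effect will be smaller, but weak activity can become visible.

1. Build three plasmids on a backbone compatible with your resident ones: empty vector, protospacer with a functional PAM, and the same target with a known escape mutation, such as a first-position seed mismatch.
2. Induce the mutants, parent and no-spacer strain before making them competent, so that complexes are already present. For lac and ara promoters, start with 1 mM each of IPTG and arabinose.
3. Electroporate about 10 ng of each plasmid into separate aliquots and select for the incoming plasmid. Use at least three independent batches.
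4. Calculate colonies per microgram, then I = log10(empty-vector efficiency / target efficiency) within each batch. Subtract the no-spacer value to correct for plasmid preparation quality.
5. Check that the parent gives I near 2 and that the escape plasmid transforms like empty vector in every strain.
6. Set your cut-off from scatter around the no-spacer baseline. Colour any mutant with a reproducible, target-specific reduction as impaired but active.
7. Reserve red for confidence intervals that include zero and exclude about 0.5, or threefold. That margin is a suggestion rather than a validated threshold. Repeat ambiguous cases.

Label red as "undetectable under these conditions". Poor purification would not prove inactivity either. If a substitution lies in the processing nuclease, supply guides independently of processing before assigning it a role in interference.

Evidence for the sensitivity advantage is thin, so check it by running a known weakened control through both assays.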